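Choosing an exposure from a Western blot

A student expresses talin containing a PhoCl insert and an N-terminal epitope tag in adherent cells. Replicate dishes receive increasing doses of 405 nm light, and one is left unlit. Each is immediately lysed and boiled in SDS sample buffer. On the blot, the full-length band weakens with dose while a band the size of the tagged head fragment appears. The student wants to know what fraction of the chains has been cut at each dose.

Most people would compare the two band intensities, and that is correct here. Trouble with PhoCl arises when illumination is taken to mean rapid mechanical separation inside a cell. Tension does not guarantee this, and experiments that need it are better served by AsLOV2-Zdk2 with V416L. These samples, however, were boiled in SDS, which separates cut pieces whether or not they had parted in the cell. The blot reports backbone cleavage, exactly as the student requires.

Use an unsaturated image and subtract local background from each band. Each species carries one epitope, so no correction for length is needed. For each lane, calculate the cleaved fraction as H/(H + F), where H is the head signal and F is the full-length signal. Check with a dilution series that detection is linear, and confirm that the large chain transfers efficiently. Inspect the unlit lane for existing breakdown, then plot the fraction against dose across independent repeats. Report the values as the fraction cleaved, and take the lowest dose on the plateau as sufficient for maximal cutting.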